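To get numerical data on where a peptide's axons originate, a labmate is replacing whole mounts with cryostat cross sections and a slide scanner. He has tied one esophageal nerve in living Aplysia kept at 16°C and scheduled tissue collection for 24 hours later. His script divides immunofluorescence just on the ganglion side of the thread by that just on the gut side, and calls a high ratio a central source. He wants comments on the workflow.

The main correction is to collect at 72 hours. Sectioning and scanning do not hasten the changes inside the nerve. His schedule relies on rapid delivery of peptide to the obstruction, yet staining may never rise there. The change to measure is depletion in axons separated from their cell bodies, which probably reflects degeneration and is not dependable within the first two days. A ratio near one tomorrow would say nothing about origin.

The script also needs a different denominator, since a ratio across the thread cannot tell which side changed. He should sample sections along both segments and divide each signal by that at the matching level of the untied nerve, using identical staining and scanner settings.

Values well below one on the ganglion side, with values near one on the gut side, indicate mainly peripheral neurons. The reverse points to central neurons.

The basis for three days is narrow and supplies no numerical cutoff. A later collection would show whether depletion deepens, and immunostained biocytin backfills would test the assignment.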